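Passing an inspection halfway through a job says little about the demands still to come. Microchannels cast in a water-softening composite copy their mould beautifully, then lose much of their depth on soaking and sealing. An extra heat pressing on the mould helps them survive, possibly by densifying the material. So a stage that looked finished can be the very one that needed more work.

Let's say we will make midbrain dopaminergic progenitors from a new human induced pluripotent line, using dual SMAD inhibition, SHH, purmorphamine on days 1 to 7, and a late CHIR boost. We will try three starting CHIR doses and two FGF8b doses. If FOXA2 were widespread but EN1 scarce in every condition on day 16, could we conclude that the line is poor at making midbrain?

Notice that one input never varies, and its early result seems to excuse it. But an early pass cannot show that a treatment sufficed for later needs. FOXA2 is our freshly cast channel, and EN1 expression is the depth after sealing. By overrating the Hedgehog step, we might discard a usable line. The resemblance stops at the logic, since channels lose something they had, whereas these cells may never acquire it.

What we know, from limited evidence and without a mechanism, is that continued purmorphamine can raise EN1-positive numbers sharply while FOXA2, LMX1A and OTX2 percentages don't budge. Before blaming the line, fix CHIR and FGF8b, and compare your schedule with 2 µM purmorphamine through day 16 in three differentiations. Judge by the EN1/LMX1A double-positive fraction, checking OTX2 to exclude hindbrain.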